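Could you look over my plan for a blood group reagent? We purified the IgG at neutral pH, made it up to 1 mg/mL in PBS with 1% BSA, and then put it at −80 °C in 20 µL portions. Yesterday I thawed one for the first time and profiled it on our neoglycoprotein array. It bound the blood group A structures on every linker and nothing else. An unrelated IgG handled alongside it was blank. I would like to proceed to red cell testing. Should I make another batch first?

You can proceed with this batch. False glycan signals become a concern when IgG is frozen in buffer alone, because damaged molecules can gain binding even while looking normal by size-exclusion chromatography. Yours already contained 1% BSA when it went into the freezer, and it has been thawed only once. The blank control and the agreement across linkers also support the ordinary reading. Record it as an A-selective antibody on this panel, take a new portion, and test it against A, B and O red cells as you intended.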